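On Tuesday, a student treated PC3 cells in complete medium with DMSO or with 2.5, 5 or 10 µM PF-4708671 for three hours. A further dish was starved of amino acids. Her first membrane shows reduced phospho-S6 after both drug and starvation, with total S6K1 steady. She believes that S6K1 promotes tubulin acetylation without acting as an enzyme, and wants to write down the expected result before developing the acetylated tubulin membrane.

Work out first what happens to Thr389. Dephosphorylated S6K1 equals total S6K1 minus the phosphorylated form. Starvation lowers Thr389 phosphorylation, enlarging that remainder. PF-4708671 raises it while blocking catalysis, so the remainder shrinks. If this pool supports acetylation, even non-catalytically, it follows that acetylated tubulin should decline with dose and rise with starvation.

That model is tentative, so she should probe phospho-Thr389 in these lysates and divide each acetylated-to-total tubulin ratio by the DMSO ratio. Values below one would not, by themselves, show that acetylation needs kinase activity.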